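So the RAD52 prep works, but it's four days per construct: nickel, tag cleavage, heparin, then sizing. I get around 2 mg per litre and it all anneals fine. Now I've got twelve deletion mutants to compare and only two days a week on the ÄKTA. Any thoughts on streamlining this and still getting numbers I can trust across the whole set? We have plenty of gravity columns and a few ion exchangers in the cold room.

I'd leave the tag on, drop preparative sizing, and run nickel and heparin by gravity, saving the ÄKTA for cation exchange. Human RAD52 can form open and closed rings that sizing won't reliably separate. Closed rings can anneal less well, and C-terminal deletions can favour them, mimicking a defect. Not every lab gets both forms, so check each prep.

Purify six mutants plus wild type per batch. First check that wild type made this way anneals like your current prep. If it doesn't, restore cleavage overnight between the columns.

- Grow 500 mL of each and freeze the pellets, so each batch takes about two days to purify.
- Bind to 0.5 mL of nickel resin in 500 mM salt and 20 mM imidazole, wash with 1 M salt to strip DNA, and elute with 300 mM imidazole in 300 mM salt.
- Dilute to about 150 mM salt just before loading heparin, then elute in steps up to 1 M. SP resin is worth trying if you have no loose heparin. Keep the flow-throughs, since deletions may weaken binding.
- Run a 0.2 to 0.6 M NaCl gradient on Resource S or similar in 25 mM HEPES pH 7.0 with reductant. Open rings elute first, but tags and deletions shift peaks, so confirm by EM. Pool peaks separately and report their ratio.
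- Desalt everything into one buffer, spin, and freeze single-use aliquots.

For comparable numbers, use each mutant's own extinction coefficient, check that A260/A280 is below about 0.7, and run them all on one gel. Measure initial rates at three ring concentrations, normalized to the same form of wild type from the same batch, ideally open with open.

Use spare ÄKTA time for analytical sizing, about an hour per sample, so you don't mistake aggregation or failed assembly for an annealing defect. Then confirm the mutants your conclusions rest on with an independent prep by the full protocol plus cation exchange.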